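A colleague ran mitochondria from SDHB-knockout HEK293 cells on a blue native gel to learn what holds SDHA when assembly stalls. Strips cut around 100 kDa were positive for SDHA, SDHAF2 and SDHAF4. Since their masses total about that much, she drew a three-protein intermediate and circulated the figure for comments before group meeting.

The review advised against drawing SDHAF4 in contact yet. This small disordered protein can move SDHA complexes to around 150 kDa, while one of its own oligomers can land near 100 kDa. On a gel that behaves this way, her band is probably SDHA–SDHAF2, perhaps with free SDHA, overlapping unbound SDHAF4 oligomers.

The main request was for standards in neighboring lanes. She should reconstitute SDHA–SDHAF2, SDHA–SDHAF4 and the ternary complex at 4 °C, confirm their composition, and blot uncut lanes for every component. Each protein also needs its own dilution series on native and SDS gels, to reveal ladders that vanish on denaturation. Membrane subunits, if added later, would require matching detergent and lipid or spiking into extract.

She should then see whether SDHAF4 stays at 100 kDa without SDHA, and whether co-immunoprecipitation follows the upper band across knockout and rescue lines with measured expression.

Other laboratories report different positions, and SDHAF4 oligomers at natural abundance remain an inference, so her own controls must decide.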